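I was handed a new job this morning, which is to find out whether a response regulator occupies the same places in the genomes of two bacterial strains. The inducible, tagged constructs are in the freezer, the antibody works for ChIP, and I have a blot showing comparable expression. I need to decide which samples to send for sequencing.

Ordinarily I would match protein at one dose, but that leaves phosphorylation free to differ about fivefold, masking targets in either strain. So I'll sequence replicates of both at two doses, fourfold apart, with Phos-tag gels alongside. Anything passing common cutoffs in each strain, at whichever dose, counts as shared.

I mustn't equate more peaks with more activity. I'll set individual enrichments against measured phosphorylation, taking promoters and other locations separately. Since other labs' experience is inconsistent, I'll test my regulator by repeating ChIP-seq in the more phosphorylated strain with its kinase disabled.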